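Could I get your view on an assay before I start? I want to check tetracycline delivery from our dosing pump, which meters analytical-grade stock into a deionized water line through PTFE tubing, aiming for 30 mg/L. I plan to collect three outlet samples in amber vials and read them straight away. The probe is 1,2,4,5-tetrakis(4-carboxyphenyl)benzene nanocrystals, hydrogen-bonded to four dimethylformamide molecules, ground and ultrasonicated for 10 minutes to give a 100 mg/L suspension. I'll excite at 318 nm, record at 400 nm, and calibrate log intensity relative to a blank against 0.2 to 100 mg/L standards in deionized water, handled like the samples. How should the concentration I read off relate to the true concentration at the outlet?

Let's follow the tetracycline from pump to cuvette and see whether anything treats samples differently from standards. PTFE takes up little of such a polar compound, especially once flushed at 30 mg/L. Deionized water offers almost no metal ions to chelate, and amber vials with immediate reading leave little opportunity for photolysis or epimerisation. Any small loss in the tubing is part of the delivery we want to measure anyway.

Next we have the probe. Grinding and sonication in water may release dimethylformamide and alter the crystals, but even complete release gives only a few tens of mg/L of a solvent that is transparent at our wavelengths. Standards receive the same material, provided we use one suspension and mix it before each aliquot to counter settling.

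Then there is tetracycline's own absorption. At 30 mg/L, its absorbance at 318 nm is roughly 0.6 over a centimetre, so much of the dimming will come from shading the probe. That would matter if we wanted a binding constant, but equal concentrations shade equally in samples and standards, and shading makes log intensity roughly linear with concentration. It would bias us only if the outlet contained another absorber, and this clean line supplies none.

We should therefore expect the reading to match the true outlet concentration within ordinary calibration error, giving about 30 mg/L if the pump is on target. Keep the mixing ratio and cell the same, and use the standards bracketing 30 mg/L if the curve bends near the top.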